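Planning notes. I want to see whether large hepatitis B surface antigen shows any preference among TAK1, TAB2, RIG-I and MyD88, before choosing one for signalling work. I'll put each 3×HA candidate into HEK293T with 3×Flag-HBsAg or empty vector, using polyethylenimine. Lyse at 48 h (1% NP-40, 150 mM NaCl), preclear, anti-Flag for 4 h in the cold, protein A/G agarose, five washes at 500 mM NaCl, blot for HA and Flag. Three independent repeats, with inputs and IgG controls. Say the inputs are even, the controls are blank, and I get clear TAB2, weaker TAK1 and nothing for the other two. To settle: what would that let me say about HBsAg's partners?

Anti-Flag pulls down HBsAg and whatever stays attached through lysis and washing, so an HA band means the candidate shares a complex with it, directly or through a bridge. Five washes at 500 mM NaCl remove many loose associations. Blank empty-vector and IgG controls rule out sticking to beads or antibody, and even inputs let me compare the four bands.

Could tagging and overexpression in HEK293T produce the pattern? High concentrations can drive binding that would be scarce at native levels. But all four candidates have the same tag, similar abundance and the same host cell, and RIG-I and MyD88 stay behind. Tag-mediated binding or general stickiness should bring those down too. Native levels in liver cells would matter for a claim about infected hepatocytes, but I am only ranking candidates for follow-up, and this comparison is adequate for that.

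If the pattern holds in all three repeats, I can say that large HBsAg associates preferentially with TAB2, and more weakly with TAK1, when co-expressed in HEK293T, with no detectable association with RIG-I or MyD88 under these conditions. Since TAB2 and TAK1 normally bind each other, the two positives fit together, and the weaker TAK1 band could be carried down by endogenous TAB2. I'll describe this as association with the TAK1–TAB2 complex and take TAB2 forward for the signalling work.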